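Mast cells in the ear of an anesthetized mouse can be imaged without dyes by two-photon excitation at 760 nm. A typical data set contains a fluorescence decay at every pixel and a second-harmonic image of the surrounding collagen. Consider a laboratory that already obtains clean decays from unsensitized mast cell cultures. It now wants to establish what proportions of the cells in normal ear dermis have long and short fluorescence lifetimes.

The natural first attempt is to keep the culture settings and analyze the conspicuous spots. Brightness in a dish, however, is a poor guide to tissue. Long-lifetime cells are the brighter group in unsensitized cultures, yet in living human dermis they are 2.5 to 3 times dimmer than short-lifetime cells and are easily undercounted. That ratio comes from one instrument and cannot be assumed for mice, so it must be measured in the ear.

Locate candidates by size and granularity, including faint cells in collagen gaps. Fit two exponentials and group the cells by τm = (a1τ1 + a2τ2)/(a1 + a2), where a denotes amplitude and τ lifetime. Compare the groups' binned photon counts at matched depths and one safe power. Then let the dimmer group determine both the detection threshold and the exposure:

Exposure = pilot time × required photons / dim group's pilot photons.

Finally, rescan several fields for longer with a lower threshold. A rise in the long-lifetime proportion shows that the original settings missed cells.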